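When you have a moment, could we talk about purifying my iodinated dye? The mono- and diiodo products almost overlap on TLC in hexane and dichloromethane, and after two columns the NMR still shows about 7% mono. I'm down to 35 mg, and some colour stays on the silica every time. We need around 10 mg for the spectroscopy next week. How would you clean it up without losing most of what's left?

Assuming you want the diiodo compound, I'd skip a third column and convert the remaining mono into product. You only have about 2 mg of impurity, and iodinating it is usually easier than separating it.

Try 5 mg first under your original conditions, with about 0.2 equivalents of iodinating agent relative to total dye, dispensed from a stock solution. For an electron-rich core such as BODIPY, fresh NIS in dichloromethane at room temperature in the dark is usual. Check after 30 to 60 minutes by LC-MS or the mono's remaining ring proton in the NMR, and add more only if needed, watching for overiodination. If it's clean, treat the rest in two batches. Wash with thiosulfate, bicarbonate and water, dry, and precipitate from a little dichloromethane with hexane or methanol.

If the reaction stalls or attacks other positions, recrystallize instead, since the diiodo compound is usually less soluble. Dissolve it in minimal dichloromethane, layer with three to five volumes of methanol or hexane, and leave it in the fridge for a day or two. Pipette off the liquor and rinse with cold antisolvent. The two can cocrystallize, so check the NMR and keep every liquor. You can afford two rounds even at 60% recovery each.

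Should that fail, semipreparative C18 HPLC with acetonitrile and water is the best fallback if the dye dissolves, so book a slot now. Without HPLC, screen toluene and hexane mixtures for preparative TLC. The retained colour could be decomposition, so first run a two-dimensional TLC with half an hour in the dark between runs. Spots off the diagonal mean you should try neutral alumina.

Aim for under 1% mono by HPLC, and check that the excitation spectrum matches the absorption. The mono is probably more fluorescent, so even a trace can distort your quantum yield and lifetime. Those measurements need less than a milligram, so save your purest crop for them.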